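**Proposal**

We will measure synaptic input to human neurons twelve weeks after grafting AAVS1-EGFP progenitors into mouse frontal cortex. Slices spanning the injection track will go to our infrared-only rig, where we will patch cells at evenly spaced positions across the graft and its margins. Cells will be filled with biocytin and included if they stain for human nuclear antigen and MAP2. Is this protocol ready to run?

**Review**

A label introduced months before recording raises the question of whether it still marks everyone, since a sample drawn through an incomplete label omits whatever the unmarked cells contribute. Human progenitors can silence EGFP as they become neurons, even at AAVS1, so choosing green cells may exclude mature neurons and understate connectivity.

That bias requires fluorescence to influence which cells are recorded or retained. Here it influences neither. The injection track determines the slices, the rig cannot display EGFP, and antibodies establish identity. A neuron that has gone dark is as likely to be counted as a bright one in the same position. The protocol is ready, so patch at the planned positions and analyse all confirmed human neurons together.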